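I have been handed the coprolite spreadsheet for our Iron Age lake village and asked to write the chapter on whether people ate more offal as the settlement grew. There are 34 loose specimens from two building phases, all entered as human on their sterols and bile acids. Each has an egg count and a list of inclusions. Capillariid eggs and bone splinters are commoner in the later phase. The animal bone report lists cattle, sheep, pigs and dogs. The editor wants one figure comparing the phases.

I should get host DNA from these specimens before drawing that figure. A coprolite can have a clean human lipid profile and still be dominated by dog DNA. If more dog droppings ended up in the later layers, their scavenged meals would look just like a rise in human offal eating.

I will start with the pieces containing bone or capillariid eggs, but I need the plain ones tested too. They make up the rest of my denominator, and looking ordinary does not make them human.

For each, I will request about 0.25 g of interior material, bead beaten for 15 minutes and digested overnight with proteinase K at 35°C. The digest gets centrifuged in binding buffer at 4°C for 6–24 hours, until clear, to remove inhibitors. Silica purification and library preparation follow, then roughly 2–4 million shotgun reads. Blanks, sediment from both phases and securely attributed coprolites should go through alongside.

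I will deduplicate reads of 24 bases or more and assign them by lowest common ancestor against a broad database covering dog, human and livestock. My table needs dog reads (D), human reads (H) and D/(D+H). With no validated threshold, I must read that fraction against the controls. For both hosts I want short fragments and C-to-T damage at the ends. Dog meat or later contamination could also supply dog reads, so I will ask about butchery marks and look at the gut microbiome.

Only specimens whose lipids and authenticated DNA both say human go in the figure. Dog-dominated ones get listed separately as conflicting and possibly canine. Failures become "human-like lipid profile, producer unconfirmed." I cannot substitute a correction factor, because the evidence is too sparse to give an error rate.

Then I can see whether the trend survives. The excluded specimens with bone still show that a person or a dog ate animal tissue.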